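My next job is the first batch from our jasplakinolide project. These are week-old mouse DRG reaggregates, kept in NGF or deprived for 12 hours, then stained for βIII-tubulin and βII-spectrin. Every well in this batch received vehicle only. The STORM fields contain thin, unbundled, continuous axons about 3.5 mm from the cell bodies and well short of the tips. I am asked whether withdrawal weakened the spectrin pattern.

Could a periodicity score mislead me here? It does when spectrin disappears from stretches of otherwise continuous axon, as happens with 10 µM jasplakinolide. Skipping those stretches flatters the treatment, and including them makes missing protein look like disordered protein. Late degeneration can also open gaps.

These wells got only vehicle, though, and the axons were fixed intact at 12 hours. At that stage, withdrawal disorders spectrin while leaving its intensity and coverage unchanged. The ordinary periodicity comparison answers the question, and the fields already lie in a suitable distal zone.

I'll select axons by tubulin, bin the spectrin localizations at 10 nm along each shaft, and autocorrelate consecutive 1,900 nm segments. After averaging the curves within each axon, I'll take the peak near 190 nm minus the trough near 95 nm. Then I'll compare fed and deprived groups, keeping track of which culture each axon came from. If the deprived amplitude is lower, I can report it as loss of periodic order.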